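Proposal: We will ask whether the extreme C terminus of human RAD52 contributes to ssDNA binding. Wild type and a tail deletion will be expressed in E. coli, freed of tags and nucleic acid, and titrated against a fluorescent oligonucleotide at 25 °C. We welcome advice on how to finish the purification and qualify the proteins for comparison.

Review: Bacterial DNA competing with the probe is the usual concern, but you are removing it. Mine is that you are altering a protein that assembles with itself. A titration averages over whatever assemblies are present, so a mutation can move the curve just by changing their proportions.

RAD52 can form open and closed rings that match by SDS-PAGE, intact mass and circular dichroism. Closed rings can bind roughly tenfold more weakly, and tail deletion can enrich them. You could therefore credit the tail with a DNA contact that it never makes.

Not every lab finds both forms, so check each preparation. Run a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Open rings elute first, but confirm the peaks by electron microscopy class averages, since deletions alter charge. If both appear, report their ratio, pool them separately, and compare open with open at equal ring concentrations before assigning the tail a function.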